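You see bright bones on a PET scan and conclude that your injected cells have settled there. But the scanner follows their radioactive metal label, which dying cells release into the blood and which collects in the skeleton by itself. You have overcounted the arrivals.

Or consider a selection in which each gene sits in its own lipid vesicle, and is copied only if its enzyme supplies a nucleotide. Inactive genes get copied too, probably because the nucleotide leaks over from productive neighbours. Both measurements follow something that can part company with its source, and both give credit to whatever receives it.

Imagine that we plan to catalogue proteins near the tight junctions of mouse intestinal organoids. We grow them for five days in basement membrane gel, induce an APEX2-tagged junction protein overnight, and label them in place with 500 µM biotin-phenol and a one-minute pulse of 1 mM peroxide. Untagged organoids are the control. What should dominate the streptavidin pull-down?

APEX2 corresponds to the productive vesicle, its radicals to the escaping nucleotide, and the gel, perhaps, to bone. In fly follicle cells, HRP at this dose and time labels mainly extracellular matrix micrometres away, probably because surplus radicals use up local targets and diffuse farther. APEX2 shares the chemistry, so I suspect that matrix proteins could crowd our list and pass for junction components. In organoids, that needs checking.

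An untagged control can't do it, since it makes neither near nor distant label. Stain bait and biotin together, and image from lumen to gel. If the peaks separate, the standard reaction is probably too strong. The PET remedy is a drug that clears escaped label, whereas ours is to generate less. Step down through 50, 40, 20 and 10 µM, or try a 15-second reaction, until biotin follows the junctions. Do this before any mass spectrometry, and afresh for each compartment and way of preparing the organoids.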